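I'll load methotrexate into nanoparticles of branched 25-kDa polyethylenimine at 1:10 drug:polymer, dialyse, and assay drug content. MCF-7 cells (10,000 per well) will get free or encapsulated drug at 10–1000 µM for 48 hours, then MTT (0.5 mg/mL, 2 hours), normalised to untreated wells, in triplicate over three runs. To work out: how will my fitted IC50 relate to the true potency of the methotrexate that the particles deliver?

The first thing to work out is how much polymer accompanies each dose. Methotrexate is about 454 g/mol, so 10–1000 µM is 4.5–454 µg/mL. Assuming your 1:10 ratio is by mass, that brings roughly 45–4,500 µg/mL of polyethylenimine, and more if dialysis removes drug while retaining polymer.

Branched 25-kDa polyethylenimine damages membranes and mitochondria, typically halving viability at roughly 10–30 µg/mL over this sort of exposure. Your lowest dose is already above that. Serum and bound methotrexate will mask some charge, but the drug supplies only about one carboxylate per fifty polymer nitrogens. You would need around a hundredfold reduction in toxicity to clear the whole range, which is implausible. Normalising to untreated wells credits all that killing to methotrexate.

The free-drug comparison has its own limitation. Methotrexate usually acts at tens to hundreds of nanomolar and is largely cytostatic over 48 hours, so your range may show only a plateau of partial inhibition. Polymer killing would then look like greatly improved delivery.

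Your fitted IC50 will therefore mainly reflect carrier toxicity and won't give the potency of the delivered methotrexate. Expect viability to be low at 10 µM and near the floor above it, leaving an extrapolated, poorly constrained fit. Run identically processed blank particles at matched polymer concentrations, and extend both drug series down to about 1 nM. Attribute an effect to methotrexate only where blanks are tolerated, ideally confirming it by leucovorin rescue. If there is no such window, you need higher loading or a gentler carrier.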